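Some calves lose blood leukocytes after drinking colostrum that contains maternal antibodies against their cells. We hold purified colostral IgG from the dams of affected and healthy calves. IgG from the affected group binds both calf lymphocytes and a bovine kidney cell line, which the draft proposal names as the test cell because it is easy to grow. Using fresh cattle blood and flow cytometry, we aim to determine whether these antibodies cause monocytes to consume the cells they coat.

Target selection. Primary calf T lymphocytes will replace the kidney line in the main analysis. This is the most consequential choice in the plan. A monocyte must surround a cell to consume it, and cultured kidney cells are larger than monocytes, whereas blood lymphocytes are smaller. A large line can bind antibody well and still give background uptake at every dose. Both groups of dams would then look alike, and we could dismiss a real mechanism. Success with coated beads would not rule out that failure.

Procedure.

1. T cells will be purified by negative selection from calves whose cells bind the antibodies, and labeled with a cytoplasmic dye. Monocytes will come from cattle whose cells do not bind them, and will receive a second dye.
2. Wells containing 30,000 targets will be incubated for 30 minutes at 37°C with test IgG, an equal amount of nonreactive bovine IgG, or medium alone.
3. Each well will receive 90,000 monocytes for three hours.
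4. Cells will be washed, stained for surface CD3 and fixed. Surface CD3 will identify adhering targets, which will not be scored as ingested.
5. The medium-only wells will set the boundary for target dye. Selected samples will be imaged to confirm that whole cells are inside.

Endpoint. Each dam's score will equal the percentage of target-positive monocytes with her IgG minus the percentage with nonreactive IgG. Groups will be compared using the same target and monocyte donors.

Validation. Support for the target choice is limited and comes from human cells. Results are not consistent between laboratories, and the role of size is inferred. We will therefore first test lymphocytes and kidney cells together with a strongly binding sample. That pilot will also settle timing and dose, beginning at 0.05–1 µg/mL and extending upward, since only part of colostral IgG is specific. Negative results on the line will be considered uninterpretable unless it passes this check.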